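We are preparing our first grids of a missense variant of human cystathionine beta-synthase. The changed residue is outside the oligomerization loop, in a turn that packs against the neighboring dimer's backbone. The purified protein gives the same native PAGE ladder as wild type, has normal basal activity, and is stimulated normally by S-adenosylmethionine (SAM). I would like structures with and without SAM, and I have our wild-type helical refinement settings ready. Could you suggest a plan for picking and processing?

Set up to pick free dimers first. A residue that packs against the next dimer can be essential for polymerization even when all three of your assays look normal. Dimers of this enzyme catalyze and respond to SAM without polymerizing, and a gel ladder does not establish that long filaments will be present in ice. Your helical workflow could overlook nearly all the protein.

1. Inspect the turn in the wild-type filament model. Residues that support backbone contacts or reorient on assembly belong to the interface, even outside the loop. By your description, yours qualifies.

2. Measure unfolding beside wild type and, if you have one, a nonpolymerizing construct. Calculate ΔTm = Tm(variant) − Tm(wild type). Because heat relieves this enzyme's autoinhibition, also preheat aliquots across a temperature range, assay them, and compare the temperatures giving half activation. Drops of several degrees or more add to the concern. There is no cutoff, since domain destabilization lowers these values too.

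3. Measure one dimer in the model and blob-pick at those dimensions. Make the box 1.5–2 times its longest axis. Add a larger pick for tetramers, and apply no helical symmetry. This choice matters most, since classification cannot recover particles that were never picked.

4. Look through raw micrographs and reference-free classes, and add tracing only if filaments are there. If they are missing, check that wild type forms them when frozen at the same concentration in the same buffer. A concentration series or mass photometry can help distinguish weak association from damage on the grid.

5. Treat the SAM sample as a new specimen. Check that it stays soluble, then screen it independently, because the activator may encourage short filaments or cause precipitation.

The imaging evidence behind this plan is preliminary, and some interface variants still make filaments. Let your screening images decide the final workflow.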